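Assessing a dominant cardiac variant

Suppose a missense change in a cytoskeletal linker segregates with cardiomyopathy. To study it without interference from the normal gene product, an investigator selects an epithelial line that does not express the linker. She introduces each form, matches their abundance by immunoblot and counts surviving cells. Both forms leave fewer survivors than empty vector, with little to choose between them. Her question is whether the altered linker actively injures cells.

It is tempting to conclude that the change is harmless. Yet a cell without a protein may still have that protein's function, supplied by a paralog. Adding the normal linker could then amount to an overdose, turning the reference condition toxic and obscuring any injury peculiar to the variant.

The investigator should therefore look for related linkers in her line. If one is abundant, she should pretreat cultures with either an siRNA against it or a control, and introduce vector, wild type and variant into both sets a day afterward. Blots at harvest must show depletion and equal construct expression, and the depleted vector cultures must stay healthy. Each survivor count is divided by its own set's vector count.

The informative outcome is a gap that opens after depletion, with wild type returning to baseline and the variant remaining lethal. Mere inactivity would leave the variant looking like vector, so this pattern favors an acquired toxicity.

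The overdose explanation is unproven, and its generality is unknown. She should check her conclusion in patient-derived cardiomyocytes against corrected controls, asking whether lowering the variant rescues them.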